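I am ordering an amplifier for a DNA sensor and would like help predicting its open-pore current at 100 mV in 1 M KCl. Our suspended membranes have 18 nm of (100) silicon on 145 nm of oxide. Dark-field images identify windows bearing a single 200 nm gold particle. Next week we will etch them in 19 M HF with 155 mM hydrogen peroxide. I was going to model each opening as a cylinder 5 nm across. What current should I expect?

Expect roughly 1 nA, but only if you change the etch so that it makes round holes. With 155 mM peroxide, a large particle can run sideways through the thin film. The cut stays under 10 nm wide yet may extend for micrometers, carrying far more current than your cylinder. The likely cause is continued oxidation after the buried oxide halts downward movement, which the HF-rich rule for bulk wafers does not cover.

First, bring the peroxide down to about 20 mM while holding HF at 19 M. Use a fresh mixture of 160 volumes of water, 320 of 49% HF and one of 30% peroxide. Your particle-to-film ratio is well above 1.1, so the gold should detach and leave a 4–5 nm pore.

Next, shield the backside oxide and etch a spare chip with 10–20 µL for about 60 seconds. Full HF precautions are essential, as a small skin exposure can be fatal.

Then verify the shape, because the recipe has only qualitative support. Look across several micrometers by SEM before magnifying. Should slits appear, repeat with half the peroxide and the same HF. Use differential interference contrast to find and count circular undercuts, usually 200–300 nm wide. These are a better guide than stray surface tracks. On your stack, undercuts above 180 nm indicate open channels. Obtain the pore diameter D by TEM.

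Finally, estimate conductance as G = σ/[4t/(πD²) + 1/D], where t is the silicon thickness and σ is the solution conductivity. With σ near 11 S/m, t = 18 nm and D = 5 nm, G is about 10 nS, giving about 1 nA at 100 mV. This neglects surface charge and the oxide cavity's resistance, so leave some headroom in the amplifier range.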